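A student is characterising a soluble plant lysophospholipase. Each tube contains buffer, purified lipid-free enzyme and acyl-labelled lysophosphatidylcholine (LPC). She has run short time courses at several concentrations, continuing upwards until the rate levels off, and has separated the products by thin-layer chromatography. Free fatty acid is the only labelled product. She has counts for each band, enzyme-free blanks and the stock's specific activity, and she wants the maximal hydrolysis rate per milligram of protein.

**1. A hasty result from a labelled LPC assay can overstate hydrolysis's share and understate the amount of product. When does this happen?**

It happens with membranes that contain their own LPC and can either hydrolyse it or transacylate it to phosphatidylcholine (PC). A large excess of added LPC may shift the main product from PC to free fatty acid, although the evidence is thin and a dose series is needed to check. Label can also pass from PC into diacylglycerol, and the membranes' LPC dilutes the tracer. To study that split, one matches the dose to the measured pool, about 14 nmol/mg protein in safflower microsomes, counts diacylglycerol as a probable transacylation product, and corrects amounts for dilution.

**2. Does this student need those precautions?**

She does not, because her enzyme is purified and lipid-free. There is no endogenous pool to match. With added LPC called A and endogenous LPC called E, the dilution factor A/(A + E) equals one, so the stock specific activity is correct. She also has no labelled PC or diacylglycerol to account for. Raising the substrate until the rate levels off is appropriate for measuring a maximal rate.

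**3. How should she calculate the rate?**

She should convert the fatty acid counts to disintegrations per minute (dpm), subtract the matching blanks, and scale for any portion of the extract that was not loaded. Dividing by the stock specific activity, in dpm/nmol, gives nanomoles released. At each concentration, she should plot that amount against time, take the slope of the early linear portion, and divide by milligrams of enzyme. Finally, she should plot these rates against LPC concentration and report the plateau in nmol/min/mg, together with the temperature, buffer and concentration range.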